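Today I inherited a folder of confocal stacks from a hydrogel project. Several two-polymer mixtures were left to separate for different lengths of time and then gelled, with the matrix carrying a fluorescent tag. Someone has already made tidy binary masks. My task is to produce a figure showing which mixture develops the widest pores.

Tidy masks can still mislead me. Coarsening may maroon matrix droplets within pores, and my distance map would stop at them, roughly halving the width when one sits centrally. A mixture prone to this would falsely look finer. I will check each for droplets, find matrix pieces surrounded by pore in all three dimensions, and switch them to pore in duplicate masks before sizing. Since that fix is reasoned more than proven, I will measure some pores wall to wall myself. Any difference that filling removes says nothing about wall spacing.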